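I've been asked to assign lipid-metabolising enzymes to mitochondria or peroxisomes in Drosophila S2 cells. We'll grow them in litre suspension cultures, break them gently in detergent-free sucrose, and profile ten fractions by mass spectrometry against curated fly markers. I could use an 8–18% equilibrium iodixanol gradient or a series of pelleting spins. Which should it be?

Running short of material is the obvious worry, but litre cultures will supply either method.

What matters more is that the two methods sort by different properties. I'm drawn to the one with cleaner fractions, yet a profile identifies a compartment by how it spreads across all the tubes. Dirty fractions can give distinct patterns, while sharp bands in the same place tell me little.

The gradient reads density, whereas pelleting rate also depends on diameter squared, and mitochondria reach much larger sizes than peroxisomes. If the two band together here, I'll leave enzymes unassigned or wrongly call them shared.

In human osteosarcoma cells, fine pelleting steps after gentle lysis can distinguish this pair better than 8–18% iodixanol, probably through size. But laboratories' results vary, and in mouse liver a denser gradient after pelleting works well, so for fly cells this is only a suspicion.

I'll pilot the spins: 200 × g to remove intact cells, nine pellets up to about 120,000 × g, and the final supernatant. Using full normalised profiles, I'll divide the mean distance between the two marker sets by the mean distance within each. I'll commit if both ratios are well above one and the profiles repeat.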